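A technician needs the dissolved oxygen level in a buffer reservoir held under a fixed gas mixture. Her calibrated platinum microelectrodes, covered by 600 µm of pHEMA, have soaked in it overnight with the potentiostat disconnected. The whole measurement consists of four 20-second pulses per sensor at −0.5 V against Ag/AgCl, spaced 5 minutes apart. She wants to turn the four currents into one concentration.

Each pulse consumes oxygen near the platinum, and diffusion largely restores it within a few minutes. With fixed pulse timing, the background-corrected current magnitude is I = SC, where S is sensitivity and C is concentration.

Under thick pHEMA, S can grow as pulses accumulate, even with pauses for replenishment. If each adds k percent, then after N pulses, I ≈ SC(1 + kN/100), with S taken at calibration. Keeping the error below E percent requires N ≤ E/k. Since a run of duration T contains T/interval pulses, the interval must be at least kT/E. This restriction matters when frequent readings continue for many hours.

Here, however, N is four. Taking k as roughly 0.1 gives a gain of about 0.4%. That coefficient is only a first estimate, but even doubling it leaves the gain below 1%. The overnight soak contributes no pulses.

The ordinary calculation therefore stands, as does her 5-minute spacing. She should average the final 5 seconds of each pulse, subtract the background, take the mean of the four magnitudes, and report C = I/S.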